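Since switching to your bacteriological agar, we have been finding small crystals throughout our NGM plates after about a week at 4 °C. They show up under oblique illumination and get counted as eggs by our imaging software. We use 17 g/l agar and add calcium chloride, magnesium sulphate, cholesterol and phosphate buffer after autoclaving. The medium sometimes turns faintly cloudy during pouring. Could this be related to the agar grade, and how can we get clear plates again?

The crystals are most likely calcium or magnesium phosphate, given the clouding during pouring. The agar could contribute, because grades and lots differ in mineral content, but mixing conditions are the usual cause. Your 17 g/l is standard.

For the next batch:

- Cool the medium to 55 °C before making additions, since heat promotes calcium phosphate precipitation.
- Per litre, add 1 ml each of 1 M calcium chloride, 1 M magnesium sulphate and 5 mg/ml cholesterol in ethanol, mixing between additions. Add 25 ml of 1 M potassium phosphate last, slowly and with stirring.
- Check that the buffer is pH 6.0 and all stocks are clear, then pour promptly.
- Store plates sealed once the surface is dry, because evaporation concentrates the salts.

To identify the cause, pour small batches with the old and new agar using the same stocks, plus test batches omitting either calcium or cholesterol. Cholesterol can also form haze and crystals, so if omitting it clears the plates, make a fresh stock.

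If only the new agar produces crystals, send us the lot number and a photograph, and try another lot or a purified, low-mineral grade. Meanwhile, use fresher plates and image them before adding worms so you can exclude existing crystals from egg counts.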